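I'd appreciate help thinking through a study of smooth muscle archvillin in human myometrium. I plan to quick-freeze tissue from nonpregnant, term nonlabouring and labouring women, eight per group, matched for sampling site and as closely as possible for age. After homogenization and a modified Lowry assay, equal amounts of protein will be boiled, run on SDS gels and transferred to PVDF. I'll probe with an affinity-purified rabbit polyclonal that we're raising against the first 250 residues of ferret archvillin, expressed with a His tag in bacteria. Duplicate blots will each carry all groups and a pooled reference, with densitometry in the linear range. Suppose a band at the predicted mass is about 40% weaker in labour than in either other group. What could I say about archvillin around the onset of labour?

If this result were wrong despite consistent duplicates and linear densitometry, the unseen step would most plausibly be band identity, since those checks work equally well on the wrong protein. A new polyclonal could cross-react, but the impostor would have to bind affinity-purified antibody, migrate at archvillin's unusually high mass and itself fall in labour. That combination is unlikely, whereas recognition of the human counterpart of a ferret protein is expected. The related isoform supervillin is smaller and should separate on a low-percentage gel. A second antibody to another region would provide useful confirmation.

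The Lowry assay also cannot reveal whether blood or inflammatory protein has diluted the muscle protein in labouring tissue. Producing a 40% fall that way would require about two-thirds more total protein per unit of muscle, which is implausible in site-matched, reasonably clean biopsies. Oedema water itself has no effect on equal-protein loading.

The reasonable reading is that archvillin abundance per unit of extracted protein is about 40% lower in labouring myometrium, and that the decrease is associated with labour rather than pregnancy itself. These samples cannot show whether the fall precedes labour or follows from contractions, so they do not establish a role in triggering it.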